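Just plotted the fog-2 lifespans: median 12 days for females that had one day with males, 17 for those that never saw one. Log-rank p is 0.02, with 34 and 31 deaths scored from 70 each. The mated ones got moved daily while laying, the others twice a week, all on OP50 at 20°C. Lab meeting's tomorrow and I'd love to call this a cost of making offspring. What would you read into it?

I'd read it as a plausible effect of male exposure, but not yet a cost of making offspring. Sperm, seminal fluid and male pheromones can shorten life without any progeny, and your mated females were also picked much more often.

The other weak spot is that over half of each group is missing from the deaths. Vulval rupture can take half of virgin fog-2 females, and bagging about as many after just a day's mating. You may be comparing differently selected halves, which could bias both the medians and the p value. These losses vary between labs, so tonight, tally yours by cause and day, then replot with bagging and rupture counted as deaths. If the gap holds, that's reassuring. If many are simply still alive, label the curves as interim.

Tomorrow, show the numbers at risk and say, "Females exposed to males had a median lifespan of 12 versus 17 days in one experiment, with unequal handling and heavy censoring."

For the repeat, isolate females as L4s, start about 150 per arm for 60 or so old-age deaths, move everyone on the same schedule and confirm mating by progeny. Aim for three runs. Add an arm on male-conditioned plates to test pheromones, and one with sterile males that still copulate, checking whether your strain transfers sperm. If sterile matings shorten life just as much, offspring aren't needed. If only fertile matings do, your idea gains ground, though sperm signaling could still explain it.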